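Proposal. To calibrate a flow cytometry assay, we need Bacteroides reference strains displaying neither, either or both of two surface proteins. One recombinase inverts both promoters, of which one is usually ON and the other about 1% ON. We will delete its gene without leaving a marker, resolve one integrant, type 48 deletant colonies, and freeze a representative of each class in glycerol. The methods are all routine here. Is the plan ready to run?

Review. A resistance cassette might disturb neighbouring genes and distort the standards, but this deletion leaves none. My reservation is that the plan expects variety from a step that merely ends change. When switching stops, descendants keep whichever state their ancestor had. A lopsided population gives a lopsided collection, and passing it through one founder can narrow it further.

Two of your four standards need the rare promoter ON. Together they would account for about one deletant in a hundred, even if every colony were independent, and yours all descend from one integrant. You may well get 48 copies of one class, with no positive control for the rarely displayed protein.

Please add a stage. Because the deletants will tend to share the prevailing orientations, confirm just one and use it as the parent of the whole panel. Supply its missing recombinase, under a working promoter, from a replicating E. coli–Bacteroides shuttle plasmid. An integrating vector is unsuitable because the gene must leave again. Plasmid expression can lift the natural bias, for reasons not yet established, although the classes need not come out equal. Grow under selection until PCR shows plenty of both orientations at each promoter. Withdraw the antibiotic from several cultures, patch for sensitive clones, and type about 30 to begin with. Freeze several isolates per class once they prove plasmid-free and stable on passage.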